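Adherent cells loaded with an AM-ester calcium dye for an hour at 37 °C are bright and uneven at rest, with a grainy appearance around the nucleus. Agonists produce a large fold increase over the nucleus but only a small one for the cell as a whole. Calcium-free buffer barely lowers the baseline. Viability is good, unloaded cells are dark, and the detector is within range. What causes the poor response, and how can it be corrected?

The dye has most likely accumulated in organelles during the long, warm load. This adds a bright, unresponsive background that shrinks the whole-cell fold change, while the nucleus, which is largely free of organelles, still follows cytosolic calcium.

Load 1 to 2 µM dye with 0.02% Pluronic F-127 for 20 to 30 minutes at room temperature. Wash, allow 20 minutes for de-esterification, and image promptly. Resting cells should look dim and even. Probenecid at 1 to 2.5 mM can further limit sequestration.

To confirm, release cytosolic dye with about 20 µM digitonin and see whether the grains remain. If trapping persists, use a dextran-conjugated dye or cytosolic GCaMP. For existing recordings, the nuclear signal is a reasonable proxy.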